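A hasty reader would assume that a designed protein which stays folded when heated is ready to bind its target. Yet it may bind poorly until a distant crosslink is added, possibly because its helices are well formed but badly arranged. Only a binding measurement reveals the difference.

Gene editors meet a similar trap. A fluorescent reporter with its own promoter can light up many cells while the corrective gene beside it makes almost no protein, possibly because one promoter suppresses the other. In both cases, the reassuring sign demands less than success does.

**Exercise**

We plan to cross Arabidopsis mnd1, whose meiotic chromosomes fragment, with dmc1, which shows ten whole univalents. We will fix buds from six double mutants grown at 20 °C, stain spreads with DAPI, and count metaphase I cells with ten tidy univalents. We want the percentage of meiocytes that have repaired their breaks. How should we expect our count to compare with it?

**Solution**

The count records an appearance before the structure has faced its hardest test. Such measures flatter, because failures that surface later are scored as successes.

The tidy univalent corresponds to the folded protein or glowing cell, and an unbroken chromatid corresponds to binding or correction. The mechanism differs: cohesion probably holds broken pieces against their sister. Expect the count to be too high. Many cells can look whole although nearly all later fragment.

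Judge repair at anaphase II to early telophase II, once sisters have parted. Score about 50 or more such cells per genotype, across several plants, in wild type, both single mutants and the double. Grade severity and count seeds per silique. Claim restored repair only if breaks demonstrably form and fragmentation stays near the dmc1 level, with seed set approaching the low fertility of dmc1.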